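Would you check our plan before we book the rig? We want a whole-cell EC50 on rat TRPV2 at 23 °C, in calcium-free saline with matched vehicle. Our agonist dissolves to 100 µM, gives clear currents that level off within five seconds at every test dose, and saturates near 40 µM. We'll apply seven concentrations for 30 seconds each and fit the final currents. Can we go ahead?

Fixed application times cause trouble whenever the response takes longer than the time allowed, because the fit then receives values that are too small. Weak, poorly soluble cannabinoids can do this to rat TRPV2 even after sensitization. They then call for one agonist-free ramp to about 60 °C, followed by a series at 42 °C.

Your agonist finishes within five seconds, including at the lowest dose, and you allow six times that. The final currents are therefore already steady-state values, and no heating is needed. Run the series at 23 °C as written, subtract the baseline and fit the Hill equation.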